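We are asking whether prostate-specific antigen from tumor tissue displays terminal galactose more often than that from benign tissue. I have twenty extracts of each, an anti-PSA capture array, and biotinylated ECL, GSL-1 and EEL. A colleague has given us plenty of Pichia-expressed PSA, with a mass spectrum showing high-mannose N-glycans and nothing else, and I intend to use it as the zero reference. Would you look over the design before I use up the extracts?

The zero reference is the part I would change. All three lectins can bind yeast protein with that glycan profile, and ECL and GSL-1 can respond to it more than to galactosylated tissue protein. You could end up calling both groups negative. Experience elsewhere is inconsistent, so spend one pilot slide testing the gift against buffer with each lectin. Use it only where it proves negative.

For the main run, make controls from your tissue PSA. Use β1-4-galactosidase for ECL and α-galactosidase with α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative, including for EEL, if the ligands are N-linked. Include mock digests, verify removal independently, and recheck capture with a second antibody.

Choose a dilution where signal still climbs with input. For each lectin, take the digested replicates' mean plus three standard deviations as the cutoff, investigating any that remain well above buffer. Positives must pass it and fade on digestion.

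Finally, add microvirin to flag mannose-rich extracts, and assign galactose only where galactosidase sensitivity or mass spectrometry backs it up.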